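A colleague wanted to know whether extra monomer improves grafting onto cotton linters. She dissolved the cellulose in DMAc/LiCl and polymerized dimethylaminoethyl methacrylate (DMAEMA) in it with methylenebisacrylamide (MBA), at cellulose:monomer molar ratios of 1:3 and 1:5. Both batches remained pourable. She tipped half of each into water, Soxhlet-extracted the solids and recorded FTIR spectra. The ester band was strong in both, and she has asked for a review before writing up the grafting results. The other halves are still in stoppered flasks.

These spectra cannot yet be read as grafting. DMAEMA and MBA can form crosslinked PDMAEMA particles, roughly 30 µm across, without setting the mixture. Water regenerates cellulose around this microgel, and Soxhlet extraction cannot dissolve it. Its ester groups can inflate the apparent grafting tenfold or more and exaggerate differences between batches.

She should return to the stoppered flasks and remove the particles before any water is added.

1. Look for cloudiness, examine a drop by dark-field microscopy, and set aside an unseparated portion.
2. Dilute 10 mL to 50 mL with DMAc containing about 6.6 wt% LiCl, excluding moisture so that the cellulose stays dissolved.
3. Centrifuge at about 1,450 × g for 10 minutes, decant, and save the pellet.
4. Pass the supernatant through a 10–16 µm sintered funnel. If particles persist, dilute more and spin longer.
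5. Precipitate the clear filtrate in about 500 mL of deionized water.
6. Soak this solid, the pellet and the unseparated portion separately for about five days, renewing the water every two days.
7. Vacuum-dry all three to constant mass and record their spectra.
8. Calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹). Report the soluble fraction's R as a relative grafting index, with the microgel mass listed separately.

The pellet should absorb at 1724, 2769 and 2824 cm⁻¹. If it also shows the 897 cm⁻¹ band, it contains cellulose, and the filtrate may be unrepresentative. Comparing R with and without separation will reveal her own bias, since no standard factor can correct the earlier spectra.

Even the new index will not prove covalent attachment, because fine gel or trapped chains may remain. A sensible but unvalidated check is to process cellulose solution blended with separately polymerized DMAEMA and MBA. Mass percentages would also require calibration with known blends.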